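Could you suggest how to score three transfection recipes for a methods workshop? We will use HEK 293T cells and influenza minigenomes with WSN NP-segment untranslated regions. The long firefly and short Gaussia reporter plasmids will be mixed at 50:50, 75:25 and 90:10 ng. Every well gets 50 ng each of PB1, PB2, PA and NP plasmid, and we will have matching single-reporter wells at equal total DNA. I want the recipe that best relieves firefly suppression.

Most people would rank the recipes by normalised firefly/Gaussia ratio, and that is right here. The ratio misleads when polymerase plasmids are raised without NP, because it then improves while raw expression falls. Your support plasmids stay fixed and only reporter doses change. In this system, the ratio tracks raw firefly across such changes.

Read the plate at 24 hours. For each recipe, divide the co-transfection firefly/Gaussia ratio by the ratio from its matching single-reporter wells, and use the recipe with the highest value for your workshop.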